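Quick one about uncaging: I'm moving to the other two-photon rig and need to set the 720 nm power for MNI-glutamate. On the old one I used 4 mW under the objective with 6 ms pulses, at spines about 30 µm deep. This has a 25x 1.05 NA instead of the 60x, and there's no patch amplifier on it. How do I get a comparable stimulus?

I'd start at 4 mW under the objective with 6 ms pulses, then calibrate against spine responses. NA sets the spot size, so if your 60x was 1.0 to 1.1, you should be close. However, the 25x has a much larger back pupil, and underfilling it or having longer laser pulses will weaken uncaging.

- Check beam filling, set the correction collar, and confirm that the uncaging and imaging beams overlap using small beads.
- For the best transfer, use bleaching. On the old rig, measure the fractional bleach from your usual pulse in spines 30 µm deep, then match it with the same fluorophore. Alexa 594 is standard if you can electroporate it, and GFP gives a rough comparison.
- Without the old rig, try 3, 4, 5 and 6 mW on GCaMP-expressing spines in magnesium-free ACSF with TTX, aiming 0.5 µm from the head. Take the lowest power giving reliable responses that spare neighbors.
- If you study structural LTP, confirm that your usual train, such as 30 pulses at 0.5 Hz, gives the familiar enlargement without blebbing.

Keep MNI-glutamate concentration and depth unchanged, and recalibrate microns per pixel so your offset stays right. If you need to quote a uEPSC amplitude, borrow an amplifier for a day.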